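The standard buffer for T7 RNA polymerase is mildly alkaline. Some related RNA-making enzymes work best in mild acid, so screening them in T7's buffer understates their output and can get them discarded.

Likewise, pectate lyases, which soften plant tissue, differ so much in preferred acidity that a capable one may scarcely mark a leaf in a common buffer. Both rankings confuse ability with fit to the test conditions.

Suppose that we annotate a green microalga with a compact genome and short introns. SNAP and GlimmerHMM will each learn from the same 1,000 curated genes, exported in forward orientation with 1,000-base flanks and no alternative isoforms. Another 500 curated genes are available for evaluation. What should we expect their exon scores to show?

Again, different candidates meet one inherited value, and whichever works best elsewhere will be underrated. With flank length in place of pH, suspect that SNAP will score below its potential. In protozoan sequence it can lose ten exon points between 250 and 1,000 bases, while GlimmerHMM changes little. The cause is unknown, so an alga may behave differently.

Because flanks can influence accuracy as much as training set size does, settle their length program by program.

1. Divide the evaluation genes into tuning and test sets, keeping the test chromosome out of training.
2. Train each program on identical genes with 250-, 500- and 1,000-base flanks.
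3. Compare tuning scores. If the suspicion holds, SNAP should improve as flanks shorten.
4. Test each program once at its own best length.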